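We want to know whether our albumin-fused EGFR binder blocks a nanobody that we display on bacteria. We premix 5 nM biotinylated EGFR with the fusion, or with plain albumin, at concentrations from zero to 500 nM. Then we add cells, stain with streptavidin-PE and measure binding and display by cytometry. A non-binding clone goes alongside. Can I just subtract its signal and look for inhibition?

Target binders in cell-display assays can gain signal when albumin reaches hundreds of micromolar, even though non-binders remain at background. Experiments in that range need an unrelated binder of the same target to trace the baseline. Your series ends at 500 nM, about a thousandth of the plasma level, so your usual analysis is appropriate.

Let the premixes equilibrate, run replicates and keep cell numbers and staining times constant. Subtract the non-binding clone's fluorescence, normalize to display, and express each value as a percentage of the sample without competitor. Plot these percentages against log concentration and fit an inhibition curve if they decline.

Plain albumin should give a level line. A dose-dependent fall with the fusion alone means that it interferes with nanobody binding, consistent with overlapping epitopes or steric obstruction. Report the midpoint as an IC50 at 5 nM EGFR. If neither curve falls, and the fusion is active and concentrated enough to saturate EGFR, conclude that the two binders can occupy the receptor together.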